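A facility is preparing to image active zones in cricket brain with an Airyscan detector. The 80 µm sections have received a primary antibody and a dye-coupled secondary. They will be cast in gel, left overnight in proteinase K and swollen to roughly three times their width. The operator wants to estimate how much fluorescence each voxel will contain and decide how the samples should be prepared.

The usual answer is to stain once and raise detector gain, which amplifies noise too. If a fraction f of the original dye concentration C survives processing, expansion by E leaves fC/E³, or fC/27 here. However, digestion can spare epitopes and primary fragments. Labelling them adds a concentration A, giving (fC + A)/E³. Therefore, wash out the protease, repeat the original primary and secondary incubations with washes after each, and then expand. Allow at least four more days. A can be substantial but is poorly quantified, so verify it against once-stained and never-primary gels.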